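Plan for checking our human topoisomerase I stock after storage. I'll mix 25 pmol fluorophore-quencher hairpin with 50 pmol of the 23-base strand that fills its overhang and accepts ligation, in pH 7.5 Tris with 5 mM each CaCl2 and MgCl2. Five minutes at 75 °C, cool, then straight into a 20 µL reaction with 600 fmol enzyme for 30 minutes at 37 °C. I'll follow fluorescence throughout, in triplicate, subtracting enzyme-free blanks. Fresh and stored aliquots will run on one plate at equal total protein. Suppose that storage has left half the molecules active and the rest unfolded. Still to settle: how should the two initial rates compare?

Let's put the concentrations on the board. We have 1.25 µM hairpin, 2.5 µM short strand and 30 nM enzyme, so there are about forty sensors per enzyme molecule. This type of assay relies on a properly annealed substrate and on active topoisomerase being the limiting ingredient, with no other activity releasing the quencher. A stock of human enzyme suits those requirements, and the heating step happens before we add it.

Could the leftover short strand interfere? After annealing, we have roughly 1.25 µM free. Topoisomerase I prefers duplex DNA, so a short single strand should compete weakly. More importantly, both reactions contain the same surplus, in roughly fortyfold excess over enzyme. Even appreciable competition would slow both by the same factor. To distort the ratio, it would have to trap a fixed amount of enzyme, as a scarce, very tight-binding species might, and we have no reason to expect that. The surplus mainly ensures that each hairpin has its ligation partner.

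Could the unfolded protein interfere? At only 15 nM, it cannot sequester a meaningful share of the sensor, and it is unlikely to inactivate the folded molecules during the assay. It simply counts towards total protein while contributing no cleavage.

We are therefore comparing 300 fmol of active enzyme with 600 fmol, taking the fresh aliquot as fully active. The stored aliquot should give about half the blank-subtracted initial rate of the fresh one. We should take both slopes over the same early, linear interval, since the curves may converge later.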